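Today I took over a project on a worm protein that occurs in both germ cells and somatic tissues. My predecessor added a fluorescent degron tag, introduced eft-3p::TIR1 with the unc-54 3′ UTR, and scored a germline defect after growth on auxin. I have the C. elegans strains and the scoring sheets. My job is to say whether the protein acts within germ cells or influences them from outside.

What would convince me that it acts from outside? I would need the defect to appear while germ cells still have the protein. The sheets cannot show that, because this driver, though intended for soma, can cause heavy germline depletion too. That finding rests on one protein and is not consistent across labs, so I will check ours.

Under the original treatment and staging, I will use a separate germline marker to pick the gonad's middle section and average target brightness in about three distal spots. From this I subtract the brightness of untagged driver-plus-marker worms. Dividing by the equally corrected brightness of tagged, TIR1-free worms gives the share left. Each driver needs this both on and off auxin, as degradation can occur without it.

Then I will set germline depletion (sun-1p) against intestinal (ges-1p) and sheath (lim-7p) depletion, and cross-check with germline-restricted and whole-animal RNAi. A sun-1p defect means a role inside. A somatic-driver defect with germline protein preserved means a role outside. Until then, I will record the site as unknown.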